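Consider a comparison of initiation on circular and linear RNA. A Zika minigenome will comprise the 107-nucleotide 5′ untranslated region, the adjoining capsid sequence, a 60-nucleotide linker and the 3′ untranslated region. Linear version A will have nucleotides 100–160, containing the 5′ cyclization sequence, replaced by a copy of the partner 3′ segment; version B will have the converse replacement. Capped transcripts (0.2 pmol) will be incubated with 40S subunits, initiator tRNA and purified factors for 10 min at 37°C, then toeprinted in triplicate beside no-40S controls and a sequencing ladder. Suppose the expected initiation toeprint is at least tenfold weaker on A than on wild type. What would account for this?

I'll start with what makes the band. Reverse transcriptase stops at the leading edge of a 40S complex whose initiator tRNA is paired with a start codon, about 15 to 17 nucleotides downstream of the A of the AUG. The signal therefore reports occupancy of that codon, and only indirectly says anything about whether the RNA ends are paired.

It is tempting to read a weak band on A as evidence that circularization helps initiation, but I need to check the coordinates. With a 107-nucleotide untranslated region, the AUG occupies positions 108–110, and its toeprint falls near 123–125. Replacing nucleotides 100–160 removes that AUG and its context along with the cyclization sequence. If circularization had no effect at all, I would still expect the band to fall to background, easily a tenfold loss. Scanning subunits might start at an AUG in the inserted segment or further downstream, but those toeprints would lie elsewhere unless an AUG happened to land in the same position.

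Could the replacement also hide the signal by removing the primer site or creating a structure that stops the enzyme early? A primer overlapping 100–160 would fail, but one placed normally, well downstream, would not. Either problem would show as lost full-length product in A's no-40S lane, and I need neither to explain the result.

I would attribute the weak toeprint to deletion of the authentic start codon, so it says nothing about circular versus linear RNA. Version B, which retains the native 5′ region, is the informative comparison with wild type. I would rebuild A with substitutions confined to the cyclization sequence, preserving the AUG, its context and the nearby capsid hairpin, then restore pairing with compensatory 3′ changes to see whether any difference reverses.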